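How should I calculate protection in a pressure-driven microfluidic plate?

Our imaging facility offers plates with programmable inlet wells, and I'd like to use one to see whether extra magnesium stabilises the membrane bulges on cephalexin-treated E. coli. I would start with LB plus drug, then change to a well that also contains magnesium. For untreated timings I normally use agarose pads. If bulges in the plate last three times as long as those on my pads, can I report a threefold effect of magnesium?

No, because that ratio would contain whatever the plate does as well as whatever magnesium does. For MG1655 at 37°C in LB with 50 μg/mL cephalexin, bulges in a perfusion device outlast those on pads, on average, without any protective additive. The likely explanation is that the current detaches some of them, and these can stay whole without growing. Your plate may hold cells differently, but you should design on the assumption that it can shift lifetimes too.

Here is how I would set it up.

1. Load two chambers from one culture and give both LB with cephalexin at the same flow rate.

2. Program the same inlet change for both. One changes to medium with drug and extra magnesium, and the other changes to medium with drug alone. That second chamber is your flow-only control. Don't leave out its switch or its antibiotic, since magnesium must be the sole difference.

3. Measure each bulge from the frame in which it appears to the frame in which it ruptures, with identical criteria for both chambers.

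4. Subtract the control mean from the magnesium mean to get the delay. If you want a fold change, divide the magnesium mean by the control mean.

5. To see what the plate itself contributes, put some of the same culture on a pad with the same drug and medium, and compare it with the magnesium-free chamber. A difference that recurs on repetition means pads are unsuitable as controls for your plate.

6. If the plate gives the longer times, try counting detachment as its own outcome. Mark when bulges come away, and show the fraction that do so next to each condition's lifetimes. This separates the survival of free bulges from that of cells, though it may not remove the difference from pads.

Keep pads as controls for treatments you apply on pads, and reserve a chamber for drug alone on your very first plate.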